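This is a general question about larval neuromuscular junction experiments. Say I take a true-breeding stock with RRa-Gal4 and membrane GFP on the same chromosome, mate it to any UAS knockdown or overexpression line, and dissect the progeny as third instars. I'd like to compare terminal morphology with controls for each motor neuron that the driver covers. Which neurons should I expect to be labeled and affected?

The usual approach is to read "aCC and RP2" in the stock description and score both in the progeny. Its flaw is that the progeny have only one copy of the chromosome. In third instars at 25°C, one copy of RRa-Gal4, UAS-mCD8-GFP labels essentially only aCC, and two copies add RP2. A normal-looking RP2 could therefore be a neuron that you barely targeted.

Results differ between labs, so begin with your own stock.

1. Rear homozygotes and one-copy larvae from a w1118 outcross in parallel vials, at your working temperature.
2. Dissect third instars and stain for GFP and HRP. HRP shows the terminals whether or not they express GFP.
3. Image at identical settings. Find aCC on muscle 1, then count hemisegments with RP2 labeling on muscles 2, 9 and 10.
4. If RP2 appears mainly with two copies, label it in homozygotes, where you can expect it in each segment. If it appears with one, your outcross is not aCC-only. If it appears with neither although aCC is labeled, homozygosity is not enough for your stock.
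5. For aCC, use the ordinary cross. Score muscle 1 against driver × w1118 larvae with matching driver and reporter dosage.
6. For RP2, test whether the effector works in that neuron in the final genotype, for example by staining for the target protein. GFP can't settle this, since an unlabeled RP2 may express weakly, and the driver reaches it in stage 16 embryos and late first instars, apparently even with one copy.
7. If the effector isn't working there, the first thing to try is combining it with two driver copies. Repeat step 6, because the gain may be only in visibility.

Go ahead with the outcross for aCC, and accept a negative result in RP2 only once you have shown that the manipulation reached it.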